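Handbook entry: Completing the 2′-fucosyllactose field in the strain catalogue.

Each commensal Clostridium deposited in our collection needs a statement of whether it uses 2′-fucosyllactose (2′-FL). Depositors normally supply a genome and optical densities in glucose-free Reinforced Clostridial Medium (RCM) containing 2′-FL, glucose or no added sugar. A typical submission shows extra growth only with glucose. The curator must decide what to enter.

1. Mark such submissions "undetermined". RCM can conceal use even when glucose supports strong growth.
2. Retest with 1% 2′-FL in both RCM and yeast-Casitone medium, because clostridia that look negative in the first can consume it in the second. Evidence is limited, so assume neither is always better. Include a known user and no-sugar, glucose and uninoculated controls in each.
3. Incubate for 48 hours to allow for lag. Compare curve areas with the matching no-sugar control, allowing for replicate variation.
4. Always run supernatants on thin-layer chromatography with 2′-FL, lactose and fucose standards, since turbidity does not measure consumption. Check for extra acetate and butyrate too, since cleavage alone is not fermentation.
5. For negatives carrying an intact GH95 fucosidase gene, look for both a signal peptide and a complete fucosyllactose transporter. Either justifies further media, because the enzyme could then reach its substrate.
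6. Enter "user", with medium and extent, for sugar loss with extra growth or acids. Enter "use not detected", with conditions, when sugar persists across media but the known user consumes it.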